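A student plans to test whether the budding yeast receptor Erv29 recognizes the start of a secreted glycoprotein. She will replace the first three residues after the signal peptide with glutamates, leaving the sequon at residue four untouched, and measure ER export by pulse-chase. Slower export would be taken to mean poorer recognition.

**What else might change?**
The glycan might disappear. In Cab45 translated in vitro, this substitution prevents glycosylation despite an intact sequon and continued signal cleavage. Labs' findings vary, and some acidic mutants stay glycosylated, so yeast needs testing.

**How can she tell?**
She should run both proteins with and without PNGase F, confirming that wild type shifts down. Equal shifts mean retention. A smaller or absent mutant shift, with digested bands aligned, means loss.

**Which pair should she chase?**
She should use the originals if the glycan survives, and otherwise make both glycan-free with Asn-to-Gln.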